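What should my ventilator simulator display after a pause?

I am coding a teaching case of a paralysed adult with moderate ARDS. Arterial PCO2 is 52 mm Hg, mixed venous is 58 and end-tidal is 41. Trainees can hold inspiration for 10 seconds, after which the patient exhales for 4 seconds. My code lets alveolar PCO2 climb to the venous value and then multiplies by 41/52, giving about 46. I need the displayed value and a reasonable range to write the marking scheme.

Display about 53–54 mm Hg. Your multiplier assumes that a fixed dead space dilutes the breath just as much after the pause as before it, which leaves you 7–8 too low.

A hold that long, followed by a slow exhalation, removes essentially the whole average gap, even in non-severe ARDS. The likely reasons are that gas mixes between regions while moving towards venous PCO2, closed units reopen, and slow units get time to empty.

For that first exhalation only, drop the multiplier and use:

displayed PCO2 = arterial PCO2 + 1.5 + error

Give the error a mean of zero and a standard deviation of 3.3. Most readings will then lie between 47 and 60.

Award marks for confirming stability and passivity, setting the 4-second expiration, completing the hold, reading the end of the first plateau and restoring the settings. Trainees should not add the baseline gap afterwards.

These values rest on limited evidence, so check them against paired bedside readings and blood gases if possible. Do not extend them to severe ARDS, shock, hypocapnia or brain injury.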